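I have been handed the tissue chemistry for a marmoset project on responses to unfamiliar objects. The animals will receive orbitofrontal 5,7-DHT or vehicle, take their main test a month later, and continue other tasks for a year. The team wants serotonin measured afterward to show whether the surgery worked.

A quick verdict of "failed lesion" could condemn perfectly good surgery. Rat orbitofrontal serotonin can climb from about a fifth of sham at three weeks to normal around three months. Marmosets can recover too, so year-end values may look normal. Their timing is uncertain, and I need to pilot it. I will request separate lesioned and sham animals, collected when the main test starts, with about 16 × (SD/difference)² + 1 per group, using the early deficit (80% power, two-sided 0.05). The final assay will only describe recovery.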